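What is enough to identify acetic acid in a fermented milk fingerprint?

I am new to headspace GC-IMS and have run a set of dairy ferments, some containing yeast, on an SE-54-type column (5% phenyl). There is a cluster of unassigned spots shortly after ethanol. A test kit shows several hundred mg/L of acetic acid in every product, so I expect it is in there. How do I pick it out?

Best answer: Most people would inject acetic acid and label whatever shares its retention and drift times. Here that can produce a convincing wrong answer, because ethyl acetate can supply two matching spots and diacetyl a third. Your kit doesn't settle it either, as the acid may remain invisible to IMS at 700 mg/L or so.

Inject those three compounds and ethanol in separate vials. The overlap occurs on some systems and not others, for unknown reasons, so only your own standards can tell you.

Next comes the check that matters most. Choose a similar product with little yeast activity and a kit value at least as high as that of the sample you are annotating. Real acid spots should show up there too. You can also add acid to your sample at matched pH and look for growth. If nothing responds, quote the kit for acetic acid and give tentative aroma labels only where your standards match, mentioning any overlap.

If diacetyl sits on an acid spot, try the drift tube around 120 °C if it is rated for that, or fit a polar column. Then repeat the standards.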